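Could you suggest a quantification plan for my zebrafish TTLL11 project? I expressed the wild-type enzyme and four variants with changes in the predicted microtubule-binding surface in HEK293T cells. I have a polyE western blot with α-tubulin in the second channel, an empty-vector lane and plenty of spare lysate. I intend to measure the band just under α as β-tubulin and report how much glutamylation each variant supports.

Your β band is assigned only by position. In HEK293T cells, human TTLL11 also glutamylates an unidentified protein running between α and β, and that signal survives mutations that weaken microtubule binding. If the fish enzyme behaves similarly, your chosen band could make defective variants look active. Subtracting empty vector cannot remove a signal the enzyme creates.

The evidence comes from qualitative overexpression blots, so establish your own pattern.

1. Rerun the lysates within the linear range on a 10% gel with 74:1 acrylamide:bis, pH 9 Tris and a tubulin-separating SDS such as Sigma L5750.
2. Add human wild type and binding-defective I594W. The latter should lose tubulin signal but keep the middle band.
3. Probe with polyE, and locate α and β with their own antibodies on that membrane.
4. Box β alone, recording any middle band separately. If they overlap, load less or run longer.
5. Calculate R as β polyE divided by total tubulin. At comparable enzyme expression, report (R_variant − R_empty)/(R_wild-type − R_empty), using the zebrafish wild type.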